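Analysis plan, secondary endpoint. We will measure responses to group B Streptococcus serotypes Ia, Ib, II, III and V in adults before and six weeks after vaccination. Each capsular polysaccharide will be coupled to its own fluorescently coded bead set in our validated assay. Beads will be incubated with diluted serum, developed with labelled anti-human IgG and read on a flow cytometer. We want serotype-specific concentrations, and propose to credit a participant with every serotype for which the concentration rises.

The specimen is serum, and the signal comes from IgG on beads. When these sialylated polysaccharides are used as multimers on human PBMCs, some B cells bind several serotypes, partly through surface Siglecs, and counting calls for a Siglec-9 block and an exact two-colour gate. This assay stains no cells, and one person's serum can properly contain antibodies to many serotypes. We will therefore add no Siglec block and exclude nobody for multiple responses. We will subtract blanks, read concentrations from the reference curves and report each serotype's rise as proposed.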